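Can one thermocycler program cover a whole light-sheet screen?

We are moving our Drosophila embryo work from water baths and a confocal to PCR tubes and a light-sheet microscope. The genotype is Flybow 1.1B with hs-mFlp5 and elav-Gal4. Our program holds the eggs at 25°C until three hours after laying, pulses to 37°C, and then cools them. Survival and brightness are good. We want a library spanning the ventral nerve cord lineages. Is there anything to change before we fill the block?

Write a second program that pulses a separate set of embryos at stage 11, around 6–7 hours after laying. Retain your stage 5–8 run for early lineages. Whatever supplies the heat, recombination seems to occur in delaminated neuroblasts, so filling the block at three hours will leave late ones, about one lineage in five, poorly represented.

Load one-hour collections and pulse each tube once. Calibrate the duration for separable clones, since the 28-minute starting point for agar plates may not transfer to tubes. Follow the early pulse with 16–18 hours at 14.5°C and 5.5 hours at 25°C. After the late pulse, use 20 hours and 2 hours respectively. Image at stages 16–17.

The evidence for this timing is indirect, so track lineage yield by program and retime the pulse toward delamination for any persistent gaps.

Better optics will not restore cells born before the switch, which often follows the first division. Accept an NB1-1 clone without aCC and pCC if its position and other axons fit, and annotate omissions against DiI references.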